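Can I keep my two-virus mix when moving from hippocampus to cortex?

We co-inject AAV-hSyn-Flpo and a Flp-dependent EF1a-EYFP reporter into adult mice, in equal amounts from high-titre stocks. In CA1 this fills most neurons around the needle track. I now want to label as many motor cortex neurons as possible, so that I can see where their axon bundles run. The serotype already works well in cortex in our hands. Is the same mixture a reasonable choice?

Inject your existing 1:1 mixture at its usual concentration, and check the first brains after three to four weeks. Confirm that EYFP covers the intended part of motor cortex and that the axons are bright enough to follow, then continue with the remaining animals.

Moving between regions does require a new ratio in sparse labelling systems where Flpe sits behind a TRE promoter. Those depend on a trace of leaky expression to activate a tTA feedback loop. Leakiness and genome load vary by cell type, so a driver dilution that suits CA1 can leave cortex or cerebellum almost dark.

Your Flpo is expressed from hSyn, which is active in neurons in both regions, and you are supplying plenty of it. Co-infected neurons should make ample recombinase without relying on leak or feedback. You also want dense labelling, so there is no narrow range of sparseness to find. Coverage will mainly depend on placement and spread. If the labelled patch is too small, add another injection site and leave the proportions as they are.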